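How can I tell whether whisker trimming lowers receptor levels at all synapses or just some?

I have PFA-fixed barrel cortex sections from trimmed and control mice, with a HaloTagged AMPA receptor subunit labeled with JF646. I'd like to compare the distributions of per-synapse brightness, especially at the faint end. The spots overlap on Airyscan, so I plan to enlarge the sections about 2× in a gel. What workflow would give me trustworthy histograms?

The key choice is to leave out the customary proteinase K or SDS/heat treatment. JF646 is tethered only through the receptor, so softening could push weak synapses below detection and reshape your histograms.

Use 0.033 mg/ml acryloyl-X in PBS for 60 minutes. Follow with 30 minutes of shaking on ice in 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml TEMED, 2 mg/ml APS and 20 µg/ml 4-hydroxy-TEMPO, all in PBS. Cure for 60 minutes at 37°C, trim, and soak in three changes of pure water, 60 minutes apiece. This levels off near 2×, so there is no need for PBS to restrain it.

Some labs do see cracking in water with other gels. Test one section for damage, scale and integrated signal before and after.

Then image both groups identically, segment, subtract local background and compute intensity quantiles for each mouse. A similar trimmed-to-control ratio across quantiles is consistent with uniform scaling, while a varying ratio suggests uneven effects.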